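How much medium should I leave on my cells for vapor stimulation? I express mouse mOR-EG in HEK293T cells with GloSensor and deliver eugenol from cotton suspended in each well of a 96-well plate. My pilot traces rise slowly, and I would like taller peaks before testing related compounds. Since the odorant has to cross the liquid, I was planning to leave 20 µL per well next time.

Peaks in this assay shrink when the medium is thinned, even though the odorant has less distance to travel. Use 50 µL in every well, controls included. At 20 µL, expect only about a third as much signal. Diffusion reasoning assumes that the cells and reporter work equally well at any depth, but shallow wells may dry out and hold less substrate. The evidence is limited and the cause unsettled, so check your own system in 10 µL steps, comparing peaks after subtracting unstimulated wells of the same volume.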